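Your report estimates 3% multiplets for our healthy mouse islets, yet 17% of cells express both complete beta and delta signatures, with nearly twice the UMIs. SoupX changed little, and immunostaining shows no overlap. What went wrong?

Most likely, beta and delta cells stayed attached through dissociation. Our 3% estimate comes from loading and only covers cells sharing a droplet by chance, so attached pairs can far exceed it. Doubled UMIs, two complete signatures and your SoupX and staining results all point to physical doublets.

1. Confirm that the cluster lacks its own markers and matches an averaged beta and delta profile better than either alone. Then remove these barcodes using both signatures and UMI counts. Raise the expected rate in doublet callers, starting around 20% per sample, or they may undercall.
2. Treat cell proportions cautiously, since removal disproportionately depletes delta cells.
3. Next time, rinse islets in calcium-free PBS with EDTA, digest in TrypLE for about 10 minutes at 37°C with gentle pipetting, and confirm under 5% aggregates by microscopy. Pairs pass straight through 40 µm strainers.

If pairs persist, sort singlets by pulse width or use nuclei. Some pairs survive sorting, so recheck afterward.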